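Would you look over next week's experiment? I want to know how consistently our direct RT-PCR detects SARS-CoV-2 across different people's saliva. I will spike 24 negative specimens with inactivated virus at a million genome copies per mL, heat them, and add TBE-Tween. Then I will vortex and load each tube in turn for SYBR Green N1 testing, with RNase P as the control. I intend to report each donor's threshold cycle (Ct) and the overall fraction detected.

A quick run could blame your donors' saliva for misses caused by that final vortex. In this system, mixing immediately before transfer increases Ct and changes some positives into negatives, while leaving other samples nearly untouched.

Heat 50 µL of each spiked saliva at 95 °C for 30 minutes and mix with 50 µL of 2× TBE-Tween. Divide it between two tubes. Give one at least five minutes to settle at room temperature, then add 5 µL from above the sediment to 15 µL of master mix. Vortex the other just before taking its 5 µL.

You need both because the outcome differs from lab to lab. Put each pair on the same plate, in replicate. If the vortexed portion repeatably comes up late or fails for even some donors, mixing is harming your assay.

Expect around one in ten spiked salivas to stay negative after settling. RNase P still amplifies in these, so it cannot vouch for viral detection. Count them as misses, and use the settled portions for your main detection figure.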